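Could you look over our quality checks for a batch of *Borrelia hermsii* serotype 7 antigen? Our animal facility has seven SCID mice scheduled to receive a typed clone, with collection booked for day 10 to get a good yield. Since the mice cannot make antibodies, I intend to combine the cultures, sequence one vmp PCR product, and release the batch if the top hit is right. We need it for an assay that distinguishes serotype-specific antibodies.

A correct top hit could lead you to release a mixture as pure serotype 7. Switching continues without antibodies, and by day 10 you should expect detectable variants alongside the founder in most cultures.

1. Move collection as early as yield permits, and keep outgrowth brief. This matters most. Try day 3, but type serial pilot samples first, because the support for that day comes from immunocompetent animals. Even the day-10 expectation rests on limited evidence.

2. Save inoculum DNA and keep all seven cultures separate.

3. Amplify each expression locus and run it, cut and uncut, beside the inoculum. Extra bands after complete digestion suggest variants.

4. Read the chromatograms for double peaks. Where they are unclear, use deep sequencing or sequence cloned amplicons. About 60 clones give a 95 percent chance of finding a 5 percent variant.

5. Combine only cultures that meet your purity limit, then check the protein by immunoblot.

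If too few pass, collect earlier still or reclone and retype. Recombinant Vmp may serve better if your assay needs strict specificity.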